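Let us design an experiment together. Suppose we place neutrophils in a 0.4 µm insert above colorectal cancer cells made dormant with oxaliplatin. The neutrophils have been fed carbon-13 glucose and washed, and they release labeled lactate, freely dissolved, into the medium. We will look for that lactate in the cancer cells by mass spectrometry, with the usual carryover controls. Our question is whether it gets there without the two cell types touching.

Run the insert as planned, because dissolved lactate passes easily through those pores. You would need more if you were following lipid. Fluorescent lipid label from neutrophils can reach these dormant cells in conditioned medium while showing no transfer across a 0.4 µm insert, a qualitative finding limited to this pairing and still unexplained. There you would test unfiltered medium, with dye and debris controls, before believing a negative. But our tracer diffuses freely, which is just what inserts suit. If labeled lactate arrives above your controls, conclude that contact is unnecessary.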